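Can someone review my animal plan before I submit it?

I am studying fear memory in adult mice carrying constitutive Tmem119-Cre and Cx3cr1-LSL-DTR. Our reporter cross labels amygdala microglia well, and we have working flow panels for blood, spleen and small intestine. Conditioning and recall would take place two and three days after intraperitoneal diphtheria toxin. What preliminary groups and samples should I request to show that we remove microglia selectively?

Request lung samples, low-dose groups and early endpoints. Interstitial macrophages in the adult lung keep both of your driver genes switched on, and something like a tenth of a microglia-reducing dose removes them. Your existing panels could all look reassuring while that happens.

Start by checking Tmem119 and Cx3cr1 across organs in expression datasets or stained sections, and add any other shared sites. Rank them by present Cre protein and Cx3cr1 promoter strength. Your reporter is insufficient for this, since peritoneal macrophages, for example, can be labeled yet survive a low dose.

Budget for one injection of 0, 50, about 150 or 500 ng per mouse, plus receptor-free littermates given toxin. Reserve higher or repeated doses for inadequate microglial loss. There is no guarantee that 500 ng will clear most of them.

Take brain and the selected organs from the same animals on days 1, 3 and 7, adding day 2 for conditioning. At the low dose, expect lung numbers to drop within about half a day, begin rebounding near day 3 and look normal after a week.

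For lung flow, begin with live CD45-positive events and split off F4/80-positive, CD11c-high alveolar macrophages so they cannot mask the result. Next select low-side-scatter, CD11b-positive, F4/80-positive events. Those with CD64 are interstitial macrophages, which you subdivide by CD206. Those without it are monocytes, which you subdivide by Ly6C. Include neutrophils and eosinophils as indicators of inflammation.

Plot absolute counts against dose. Unless one dose affects only microglia, include a low-dose behavioral arm, first confirming that lung cells stay depleted and microglia stay intact through recall. A memory deficit in that arm would weigh against a solely microglial cause, though the arm leaves other high-dose effects uncontrolled.

A behavioral role for these lung cells is unproven, and the dose gap is only an estimate for this cross. Retitrate if you switch lots, routes or drivers.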